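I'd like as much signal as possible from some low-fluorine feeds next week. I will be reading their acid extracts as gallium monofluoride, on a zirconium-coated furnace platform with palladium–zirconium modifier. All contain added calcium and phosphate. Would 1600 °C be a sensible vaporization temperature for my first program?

Use about 1300 °C. The signal falls off beyond roughly 1200 °C, so 1600 °C offers no extra sensitivity, and it worsens interference. In simple solutions at 0.1 mg/L fluoride, an otherwise harmless 200 mg/L of calcium makes results about a fifth too low, while phosphate pushes them further upward than it does at 1300 °C.

Acid suppression and some phosphate bias outlast the change. Check the spectrum for phosphate overlap, which standard addition leaves untouched. For the remaining sensitivity differences, bring stronger extracts down toward 0.1 mg/L fluoride and calibrate by standard addition.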